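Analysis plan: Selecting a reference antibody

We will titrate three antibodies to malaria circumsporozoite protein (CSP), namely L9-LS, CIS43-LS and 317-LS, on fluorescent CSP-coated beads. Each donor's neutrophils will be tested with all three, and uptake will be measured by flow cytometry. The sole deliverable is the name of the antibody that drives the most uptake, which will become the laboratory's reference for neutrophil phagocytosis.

We will rank the antibodies directly from their bead curves, comparing area under the curve within each donor. Beads mislead when their active concentrations are carried over to live parasites: with these antibodies, neutrophils engulf CSP-expressing Plasmodium berghei sporozoites at 5 ng/mL, far below the useful bead range. Our deliverable involves no parasite dose, however, and beads and live sporozoites agree in placing L9-LS first among these three. No parasite titration is therefore needed, and we will adopt the top antibody from the bead analysis.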